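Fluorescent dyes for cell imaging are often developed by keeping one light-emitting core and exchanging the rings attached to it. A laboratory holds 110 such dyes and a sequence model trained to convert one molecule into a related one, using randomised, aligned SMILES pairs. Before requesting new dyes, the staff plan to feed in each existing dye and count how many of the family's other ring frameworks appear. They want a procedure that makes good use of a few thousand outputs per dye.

The procedure follows from how each output is produced.

1. A SMILES string records a walk through a molecule. One dye has many valid strings, and randomised training accustoms the model to that variety.

2. Alignment makes the source and target strings resemble each other, often with identical openings. Because the decoder writes left to right, it probably learns to copy at first and diverge later.

3. Recovering another family member requires an intact emitting core and different outer rings. The core therefore belongs at the beginning. Canonical ordering takes no account of this, and spreading starts across the dye often protects an outer ring. Correcting the order is the main gain, potentially severalfold over canonical inputs when sampling.

4. To obtain that order, match a core query, shuffle the numbering repeatedly with RDKit's RenumberAtoms, and write with canonical=False. A walk can leave the core straight after entering it, so compare the matched atoms in each shuffled molecule with _smilesAtomOutputOrder. Retain one core-first string per dye. Where branches always intrude, take the earliest completion.

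5. Copying is only a tendency. If the core must stay and the decoder is accessible, insert the opening core tokens as already generated. This needs no retraining and offers a smaller further gain. The prefix must leave the desired substitution sites free.

6. Uncommon frameworks require many draws. Use multinomial sampling at temperature 1.2, abandon partial strings that cannot become valid, and spend the full budget.

7. Returning the starting framework discovers nothing. If K is the set of known Bemis–Murcko scaffolds without the input's own, and G is the generated set, recall is |G ∩ K| / |K|. Average over dyes and report pooled recovery separately.

The mechanism is inferred, and transfer to dyes is unconfirmed. On a few dyes, compare canonical, randomly rooted, core-first and forced-prefix inputs under sampling and beam search at the intended budget. Look for higher core retention together with higher recall.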